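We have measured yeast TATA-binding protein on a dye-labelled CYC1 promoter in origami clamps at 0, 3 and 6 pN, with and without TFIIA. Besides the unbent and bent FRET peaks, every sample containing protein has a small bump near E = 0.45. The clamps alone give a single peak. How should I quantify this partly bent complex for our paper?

That bump may require protein and origami together without reflecting bending, which clamps alone cannot show. Measure the same labelled promoter as a free duplex with each protein mixture, matching buffer, concentrations and burst selection. If the bump vanishes there but persists across forces, mixtures and a second promoter on origami, model it as background using a Gaussian with one fixed area. Report the bent fraction as A_bent/(A_bent + A_unbent). Should it survive on the duplex, or respond systematically to force or TFIIA, keep its area free and investigate it.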